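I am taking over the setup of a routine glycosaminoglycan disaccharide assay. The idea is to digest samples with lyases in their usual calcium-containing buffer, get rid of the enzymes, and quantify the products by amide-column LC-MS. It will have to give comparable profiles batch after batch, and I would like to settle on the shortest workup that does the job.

The step I must keep is adding EDTA between digestion and heating. I would be tempted to cut it as a second way of stopping enzymes, and a nonvolatile one at that. Without it, though, an amide column running calcium-containing digests loses its separation fairly soon, while with it the separation lasts. This is working experience on Waters BEH Amide rather than a formal comparison, and on a different column I would keep it as a precaution of unknown benefit. A final 2.5 mM is a workable start for 0.11 mM calcium.

Next I will heat for 10 minutes at 95 °C, spin for 5 minutes at 3364 × g, filter the supernatant with an identical spin, and dilute 1:1 with acetonitrile in glass.

The filter material matters as well. Water/acetonitrile pulls large amounts of PEG-like polymer out of polyethersulfone and polypropylene plates, and that can dampen ionization. Cellulose largely spares me this. I am writing 2.5 mM EDTA and the 30 kDa cellulose plate, Millipore MSUN03010, into the method.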